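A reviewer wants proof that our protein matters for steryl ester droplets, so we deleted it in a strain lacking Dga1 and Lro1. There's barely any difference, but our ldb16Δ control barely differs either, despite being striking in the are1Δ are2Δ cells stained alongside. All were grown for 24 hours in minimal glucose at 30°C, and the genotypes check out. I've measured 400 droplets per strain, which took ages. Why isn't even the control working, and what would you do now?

Most likely, 30°C is hiding the phenotype. Without Dga1 and Lro1, cells at that temperature make so few, small droplets that even seipin complex mutants look nearly normal. Your are1Δ are2Δ cells have plenty of triacylglycerol to feed the defect. With the control flat, your result says little about your protein either way.

Regrow the parent and ldb16Δ at 37°C for 24 hours in inositol-free minimal glucose, alongside a 30°C set, checking that they reach stationary phase and stay viable. Warmth raises steryl ester content and droplet number, so ldb16Δ should show both tiny and supersized droplets. Compare distributions, since these can cancel in a mean.

Meanwhile, don't measure more diameters. Rescore your existing stacks for droplets per cell, the fraction of cells with none, and integrated intensity per droplet. Also image 100 nm beads with the same settings. If droplets look barely wider, you are mostly measuring blur.

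If warming fails, overexpress ARE2, testing at 24 and 48 hours and confirming the increase by TLC. Avoid oleate, which can suppress sterol esterification. Include Erg6-mCherry, since marker puncta without dye would point to weak staining.

Once the control separates, test your mutant in three independent cultures, using automated counts and treating cultures as the replicates. If it never does, use electron microscopy for size, or induce ARE1 or ARE2 in a strain lacking all four acyltransferases and time droplet appearance. That tests formation directly and may answer the reviewer better. It's also a good check on any 37°C phenotype, since heat changes membrane lipids too.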